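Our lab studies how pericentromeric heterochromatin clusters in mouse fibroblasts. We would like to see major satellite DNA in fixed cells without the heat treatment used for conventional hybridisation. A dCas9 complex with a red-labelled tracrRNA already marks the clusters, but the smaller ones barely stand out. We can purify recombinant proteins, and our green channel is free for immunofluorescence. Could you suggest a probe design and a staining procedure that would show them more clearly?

When ALFA-tagged dCas9 is detected with two antibody layers, its brightness grows almost in step with tag number from three copies to twelve. Your most important decision is therefore how many to include.

1. Put six ALFA copies before dCas9 and six after it, ending with a histidine tag for purification. A cautious three on either side would deliver only about half as much light. Going to twelve on either side backfires, with fainter labelling and higher background. Join the copies with five-residue glycine-serine linkers to follow the established design, but expect no measurable brightness from the linkers themselves.

2. Load the protein with your satellite guide and Atto550 tracrRNA. Bind it to the fixed cells, then wash, post-fix and block as you normally would for CRISPR-FISH.

3. Dilute minibody, an anti-ALFA nanobody carrying rabbit Fc, 1:500 in 1% BSA/PBS. Incubate for an hour at 37°C in a humid chamber. Do not substitute dye-coupled nanobody, which gains little if anything from arrays of up to six tags.

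4. Give three five-minute PBS washes, then an hour at 37°C with Alexa 488 anti-rabbit at 1:100. Wash again, dehydrate, air-dry and mount with DAPI.

5. Confirm that each green cluster overlies a red one, and adjust both antibody dilutions against cells given no guide.

6. If you compare designs, use equal protein concentrations and score 25 to 50 nuclei for each. Calculate (green foci − green background) / (red foci − red background), sampling background from nucleoplasm outside the clusters. This corrects for slide variation, but a poorly binding protein can still score well, so examine raw brightness and background as well.

The expected gain comes from a plant centromere repeat, so treat your first mouse slides as a check that it carries over. It does not establish performance in living cells or at single-copy loci.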